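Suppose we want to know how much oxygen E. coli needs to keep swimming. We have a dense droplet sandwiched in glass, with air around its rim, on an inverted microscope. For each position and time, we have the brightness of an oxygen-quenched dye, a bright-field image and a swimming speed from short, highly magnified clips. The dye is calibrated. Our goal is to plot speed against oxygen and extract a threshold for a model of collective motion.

That threshold is only as good as the oxygen axis. Pair every speed with its converted pixel, and you may conclude that cells stop at oxygen levels where others swim happily. Why? The suffocated cells in the middle have sunk into a layer that blocks some fluorescence, and our calibration interprets darkness as oxygen. All those zero speeds slide to the right, dragging the threshold upward. Calibrating with stirred suspensions does not recreate that layer.

So before plotting, draw the dense core on each bright-field image, and use the clips to confirm that it is motionless. Call it inferred anoxic and leave it out of the fit. We used immotility to assign its oxygen, so including it would be circular.

For the swimming shell, subtract background, average at equal distances from the rim and compute F = I/I_air. With linear quenching, c/c_sat = (F₀/F − 1)/(F₀ − 1), where F₀ is the anoxic standard's F. Flag the dense outer band, check that oxygen nears zero beside the core, and only then fit speed against oxygen.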